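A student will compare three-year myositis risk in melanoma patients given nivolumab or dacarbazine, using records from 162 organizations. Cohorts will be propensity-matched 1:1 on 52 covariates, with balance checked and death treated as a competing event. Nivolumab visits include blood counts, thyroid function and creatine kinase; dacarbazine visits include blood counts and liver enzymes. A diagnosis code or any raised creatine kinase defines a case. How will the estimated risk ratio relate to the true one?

A muscle fibre leaks creatine kinase after inflammation, but also after exercise, a fall or an injection. The enzyme peaks within a day or so and clears over several days, often without symptoms. In a nivolumab patient, a scheduled blood draw may intercept that rise and create a case. In a dacarbazine patient, the same rise usually passes unrecorded, because someone must first suspect muscle injury and order the test.

This imbalance is probably large. True myositis affects roughly 1% or fewer of nivolumab patients, whereas repeated testing could easily find a raised value in several percent or more. For illustration, true risks of 0.6% and 0.2% give a ratio of 3, but adding incidental elevations of 5% and 0.5% gives about 8.

Differences in frailty matter less, since matching and competing-event analysis address much of their effect. Neither corrects unequal testing after treatment starts.

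The estimated risk ratio will therefore most likely overstate the true one, possibly severalfold, even if nivolumab really increases risk. The student should drop isolated creatine kinase elevations and require clinically confirmed, symptomatic myositis in both cohorts. Diagnosis codes alone retain some bias because screening prompts coding, so testing rates and myositis requiring admission should also be compared.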